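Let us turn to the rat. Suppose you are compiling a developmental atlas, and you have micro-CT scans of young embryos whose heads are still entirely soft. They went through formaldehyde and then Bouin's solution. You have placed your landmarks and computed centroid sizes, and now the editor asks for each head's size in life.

Soft embryonic heads can lose over a quarter of their linear size in Bouin's, so the familiar 10–20% allowance may fall well short. You divide measured centroid size by the fraction retained. For day 10.5 mice, use 0.735, which adds about 36%. For your rats, that is only a first guess, especially as laboratories' experiences differ. Measure some heads fresh and again after processing, and use that ratio. Could you switch fixatives? Formaldehyde with glutaraldehyde costs mouse heads only around 2–8%, but you must still check that shape survives scanning in air.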